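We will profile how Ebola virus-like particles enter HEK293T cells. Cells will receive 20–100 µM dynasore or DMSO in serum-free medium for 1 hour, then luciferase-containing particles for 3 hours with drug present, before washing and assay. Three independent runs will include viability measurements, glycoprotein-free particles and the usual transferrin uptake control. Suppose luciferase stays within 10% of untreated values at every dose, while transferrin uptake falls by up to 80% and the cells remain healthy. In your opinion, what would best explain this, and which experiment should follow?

The obvious reading is that these particles enter HEK293T cells with little need for dynamin. That fits macropinocytosis, the main uptake route for Ebola particles, whose long filaments are poorly suited to clathrin-coated pits.

This reading would fail if dynasore were inactive in these cells at these doses. However, transferrin uptake depends on dynamin and falls by up to 80%, so the drug is working, and the serum-free medium avoids its loss to serum proteins. Inhibition is incomplete, but a route that relied substantially on dynamin should show some decline across that dose range. Healthy cells make toxicity an unlikely influence, and the glycoprotein-free particles define the background.

The next experiment should test macropinocytosis directly. Titrate EIPA at roughly 10–50 µM in the same assay, with 70 kDa dextran uptake as the positive control, transferrin as the specificity control, and viability alongside. Luciferase and dextran should fall together while transferrin is relatively spared.

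The straightforward interpretation holds: entry here is largely dynamin-independent, most probably by macropinocytosis.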